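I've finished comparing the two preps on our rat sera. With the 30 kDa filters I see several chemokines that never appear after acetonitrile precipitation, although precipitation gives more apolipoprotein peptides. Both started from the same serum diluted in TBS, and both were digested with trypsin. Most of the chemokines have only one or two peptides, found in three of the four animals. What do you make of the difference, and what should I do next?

The difference is probably real and reflects how the preps select proteins. Chemokines are small, basic and scarce, and can be carried down with the bulk protein in acetonitrile. Your TBS may add to that loss, because salt can make small proteins precipitate at lower acetonitrile percentages. Small apolipoproteins stay relatively soluble in that solvent, but in TBS they remain on lipoprotein particles that the filter holds back. Their peptides may also be crowding out chemokines that survived precipitation.

Check the existing data first. One or two peptides is normal for proteins this small, and three of four animals is plausible near the detection limit. Confirm that the peptides are unique and have convincing fragment spectra, then extract their precursors in all runs at about 10 ppm with aligned retention times. Similar peaks after precipitation would mean they were simply missed for fragmentation, while absent peaks suggest loss or suppression.

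Next, split a serum pool into three replicates per prep, inject equal serum equivalents and target those peptides by PRM. Include a precipitation with 50 µL serum, 50 µL water and 150 µL acetonitrile (60%), alongside the same with TBS, since water may not rescue every chemokine. Heavy peptides added to the digests will confirm identity and separate the explanations: a weaker heavy signal indicates suppression, while a lower light to heavy ratio indicates loss during preparation or digestion.

If chemokines are the goal, I'd continue with the filters unless water brings them back. For filtration, try diluting the serum fivefold to a final 10 to 20% acetonitrile to release carrier-bound material, provided your devices tolerate it. Prerinse the membranes, wash the retentate once, collect in low-binding tubes, and reduce and alkylate before digestion. Keep precipitation if you also want the apolipoproteins, and use an immunoassay for any chemokine that stays too weak to quantify.

Keep clotting time consistent too, because platelets release chemokines such as CXCL4 and CXCL7. For circulating levels, use platelet-poor plasma.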